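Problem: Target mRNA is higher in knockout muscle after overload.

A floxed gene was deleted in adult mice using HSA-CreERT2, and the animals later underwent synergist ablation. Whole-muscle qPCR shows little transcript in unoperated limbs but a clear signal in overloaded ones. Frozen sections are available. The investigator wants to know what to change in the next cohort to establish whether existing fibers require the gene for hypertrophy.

Cause: Overloaded muscle gains progenitors, infiltrating cells and freshly fused nuclei, all carrying intact alleles. Transcript can therefore rebound after successful deletion.

Remedy: Do not suppress the rebound with maintenance tamoxifen. Once satellite cells leave quiescence, HSA-CreERT2 appears to act in their differentiating descendants too, probably before fusion. Defects in those cells can then masquerade as defects of existing fibers.

Complete five daily doses about two weeks before surgery and give none afterward. Judge deletion in unoperated muscle, and locate the returning transcript by in situ hybridization. The proportion of unrecombined myonuclei is roughly 1 − e × N0/N1, where e is initial efficiency and N0/N1 is the ratio of sham to overloaded nuclei per fiber.

If fibers re-express substantially and their area increases normally, report the result as inconclusive. A separate, continuously dosed group can probe masking, but it tests fibers and progenitors together.

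Verification: Evidence is limited and differs among laboratories. Assay sorted myogenic cells, including differentiating cells, at days 3–7, and extend the washout if tamoxifen-dependent recombination appears.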